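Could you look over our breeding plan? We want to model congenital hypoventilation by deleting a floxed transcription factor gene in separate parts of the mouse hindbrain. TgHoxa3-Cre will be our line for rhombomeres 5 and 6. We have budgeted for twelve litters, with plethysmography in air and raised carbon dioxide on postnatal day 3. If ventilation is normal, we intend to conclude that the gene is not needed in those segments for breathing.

Normal ventilation with that driver would leave part of r6 untested. At E11.5, MafB-Cre recombines the entire segment and TgHoxa3-Cre does not. The Lbx1/Phox2b neurons beside the nucleus ambiguus escape TgHoxa3-Cre, presumably through an origin in caudal r6. For a conditional Lbx1 frameshift, the choice of driver separates survival from death within about two hours of birth. Your gene may be similarly sensitive.

1. Before breeding twelve litters, cross each driver to the same nuclear reporter on your background.
2. Collect embryos when your candidate neurons are specified. Stain for their markers and for Hoxb4, which locates the r6/r7 boundary, and score the labeled fraction in each embryo.
3. Make the mutants with MafB-Cre, and confirm deletion of your gene in those neurons.
4. Watch breathing from the moment of delivery and genotype every pup, including any that die. Recording on day 3 samples only survivors.

Call the gene dispensable in r5/r6 for the responses you measure only if mutants breathe normally despite verified deletion throughout both segments.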